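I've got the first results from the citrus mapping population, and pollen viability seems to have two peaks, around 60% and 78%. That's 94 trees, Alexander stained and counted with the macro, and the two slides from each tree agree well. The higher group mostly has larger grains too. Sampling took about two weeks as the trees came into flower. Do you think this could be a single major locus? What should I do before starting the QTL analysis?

It could be a major locus, but I'd first rule out sampling date. Trees sampled over two weeks experienced different weather and perhaps different stain batches or flower stages, any of which could shift viability and grain size together. Agreement between slides shows that the counting is repeatable, but both would share those effects.

I'd make these checks in order:

- Plot viability and grain size against collection date, staining batch and orchard position. A step between dates suggests weather or handling, while both peaks appearing within the same days is encouraging. Flowering time is itself heritable, so a date effect could map as a convincing QTL.
- Hand count about ten trees from each peak, blind to group. A minimum size cutoff can drop small aborted grains, and swelling in the stain can change which ones pass. Also look for small magenta blobs beside viable grains being counted as extra grains, which happens in some grapevine genotypes but may not in citrus. If the gap shrinks, fix the macro and rerun all the images. For blobs, raise the minimum area for the viable count only, to just below the smallest viable grains.
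- Compare diameters of viable grains only. Aborted grains are smaller, so the size difference may just restate viability. If it persists in slides prepared together, check ploidy by flow cytometry or marker allele ratios, since citrus families can include polyploids.
- Resample eight to ten trees per group on the same day, if any are still flowering, taking several flowers just before opening. Trees staying in their groups is your best quick evidence once the counts check out. Otherwise, repeat next season with the parents as controls.
- Use the markers to remove nucellar seedlings and off-types, which could form a cluster of their own.

If the groups hold up, compare their sizes with the expected ratio, usually 1:1 if one parent is heterozygous, though distortion is common in citrus. Map viability as a continuous trait, with and without date as a covariate, using 1,000 permutations for the threshold. Map flowering date and grain size too, to see whether the peaks coincide. With 94 trees you should readily detect a locus behind a split this large, although you'll miss most minor ones.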